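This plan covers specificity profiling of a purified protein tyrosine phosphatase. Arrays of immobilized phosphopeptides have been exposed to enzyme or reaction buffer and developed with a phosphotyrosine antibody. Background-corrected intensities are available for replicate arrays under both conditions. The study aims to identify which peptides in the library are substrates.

Reduced staining will define candidates only, because retained enzyme or a contaminant can reproducibly lower antibody binding. Well-stained peptides will be ranked by 1 − (treated signal / buffer signal). Substrate status will require three further lines of evidence.

**Dependence on catalysis.** An inactive mutant will be assayed at equal concentration. Overlapping hits will be examined without automatic exclusion, as they may reflect substrate trapping. Orthovanadate (100 µM) and soluble phosphopeptide (600 µM), tested separately, should each preserve signal, although neither rules out masking.

**Exclusion of masking.** Treated arrays will be probed with an anti-enzyme antibody. Parallel enzyme and buffer arrays will receive 6 M and then 3 M urea for 20 minutes each, followed by water, before phosphotyrosine detection. Restoration of signal will be scored as masking.

**Product formation.** Leading candidates, a random non-hit and a known substrate will be assayed in solution, with timed quenches in 1% trifluoroacetic acid and HPLC quantification of both forms. Only peptides yielding dephosphorylated product will be named as substrates.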